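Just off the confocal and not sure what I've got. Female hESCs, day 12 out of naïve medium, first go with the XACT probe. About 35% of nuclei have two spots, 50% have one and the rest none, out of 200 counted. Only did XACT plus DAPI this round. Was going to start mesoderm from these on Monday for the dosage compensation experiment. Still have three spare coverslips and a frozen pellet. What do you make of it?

Your counts are reasonable at day 12, and inactivation may be further along than they suggest, because XACT can persist on a newly inactivated X. I'd postpone Monday unless you can confirm silencing. XACT alone can't establish that: two spots fit newly inactivated, naïve-like and eroded cells, one could mean inactivation or X loss, and none could mean differentiation or missed hybridisation.

I'd use your spares like this:

1. Probe one coverslip for XIST, XACT and nascent HUWE1 or ATRX. An XIST cloud with one gene spot away from it indicates inactivation, even with two XACT spots. Two gene spots with XIST suggest incomplete silencing. Two without XIST mean inactivation hasn't started or has eroded, which a later time point helps distinguish.
2. Stain the second for H3K27me3 and OCT4. A single bright focus supports inactivation, while losing both this and XIST points to erosion. OCT4 loss reveals differentiation. This is also your quickest option if probes need ordering.
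3. Keep the third for a repeat, or X centromere DNA FISH if many cells have one spot without XIST.
4. Save the pellet for allelic expression at heterozygous X-linked SNPs, remembering that random inactivation looks biallelic in bulk.

I'd go ahead if roughly 80% show an inactive X. Otherwise, freeze some and retest in seven to ten days, with male hESCs to gauge detection efficiency. Hold them in E8, as erosion can be faster in XAF (XAV939, activin A and FGF2). If you want to follow inactivation during differentiation, Monday is fine, provided you collect a day zero sample.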